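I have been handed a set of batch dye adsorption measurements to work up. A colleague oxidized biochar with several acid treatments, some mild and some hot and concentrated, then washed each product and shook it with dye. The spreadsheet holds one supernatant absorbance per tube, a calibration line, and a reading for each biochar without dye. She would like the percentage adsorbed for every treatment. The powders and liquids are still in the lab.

I should get full spectra before giving her any percentages. Biochar treated with nitric acid or harsh nitric/sulfuric acid can keep shedding brown material despite repeated washing. That material seems to bind dye in solution and push its band about 35 nm to longer wavelengths, so I could be counting dissolved dye as adsorbed. Her blanks cannot reveal this, because they contain no dye to be altered.

For every material, dye and pH, I will scan the test supernatant, a dye-only control, and leachate from biochar shaken in buffer at the same dose and contact time. After subtracting the leachate, I want peak position and shape to match the control within replicate scatter. I will also add known dye to solid-free leachate and compare it with standards, a logical though unproven check.

Samples that pass get 100 × (C0 − Cf)/C0, using the control and residual concentrations. Shifted samples get a description, with no number or rank. The evidence behind this concern is narrow, so I will judge each treatment by its own spectra.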